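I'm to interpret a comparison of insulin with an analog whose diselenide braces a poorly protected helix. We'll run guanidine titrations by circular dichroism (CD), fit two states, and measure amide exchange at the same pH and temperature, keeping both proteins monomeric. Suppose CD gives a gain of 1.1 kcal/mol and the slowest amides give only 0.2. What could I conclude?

Dimers are everyone's first suspect with insulin, but these samples will be monomeric. What bothers me is that one estimate has its picture of unfolding dictated in advance. A fitted answer inherits the faults of its premises, much as brain scan classifications inherit bias from the standard tissue maps that start them off, even after averaging.

My premise is that all helices melt together. If the braced one doesn't, its improvement could enlarge the CD number, and I'd be claiming a much tougher core that isn't there.

I would conclude that the global gain is small, and that CD probably overstates it by including local stabilization. The mismatch alone wouldn't prove that explanation. After confirming that refolding outpaces chemical exchange, I'll report the core value as global, then look around the bridge for greater slowing, sharper amide lines and more helical chemical shifts.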